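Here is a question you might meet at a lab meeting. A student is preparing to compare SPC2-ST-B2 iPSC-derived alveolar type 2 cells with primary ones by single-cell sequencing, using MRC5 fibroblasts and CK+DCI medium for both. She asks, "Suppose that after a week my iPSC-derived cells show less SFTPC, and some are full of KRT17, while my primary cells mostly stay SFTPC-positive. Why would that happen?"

The fibroblasts would be the cause. In that medium, MRC5 cells drive SFTPC down in this line and bring out a KRT17-high subset within seven days, which inserts alone don't do. How they do it remains unsettled. SFTPC-positive cells may be converting, but a minority already present could be expanding instead. She doesn't need the mechanism to fix her comparison. She should plate the primary cells with feeders 21 days ahead, plate the iPSC-derived cells without feeders seven days ahead, and capture them together.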